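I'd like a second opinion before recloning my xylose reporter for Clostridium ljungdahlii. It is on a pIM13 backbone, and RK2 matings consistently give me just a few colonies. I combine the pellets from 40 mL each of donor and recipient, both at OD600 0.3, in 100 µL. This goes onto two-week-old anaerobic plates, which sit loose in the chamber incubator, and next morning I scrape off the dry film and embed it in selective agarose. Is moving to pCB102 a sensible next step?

Yes, go ahead and change the replicon. Low yields often come from the mating itself when fresh agar, a large volume or a bag keeps the cells wet, especially if few recipients were used. You already spread plenty of cells in 100 µL on aged plates and recover a dry film, so excess water is not your problem, and there is no reason to delay cloning for more drying.

The backbone is the natural suspect. In this species, pCB102 can yield on the order of a hundred times more colonies than pIM13, although the gain with your insert may differ.

Move the reporter onto pCB102, keeping the selection marker and origin of transfer unchanged. Put it into the same donor strain, and mate both versions with portions of one recipient culture using your present procedure. Count colonies after three to seven days and compare transconjugants per recipient. Finally, recover the new plasmid from a few colonies into E. coli and digest it to make sure that it arrived intact.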